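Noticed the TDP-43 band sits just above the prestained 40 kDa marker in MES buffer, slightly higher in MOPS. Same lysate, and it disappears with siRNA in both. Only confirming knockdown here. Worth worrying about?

No, that's nothing to worry about. TDP-43 runs at about 43 kDa, so just above the 40 kDa marker is where you'd expect it, and losing the band with siRNA in both buffers is good evidence that it's the right protein.

The small shift comes from the gel system. Proteins migrate differently in MES and MOPS, and the dye on prestained markers makes their apparent sizes depend on the buffer too. The manufacturer's chart usually lists separate values for each, so label your blot with the matching set.

Either buffer is fine for confirming knockdown. Pick one and stay with it, run a non-targeting siRNA sample alongside, and normalise to total protein or a loading control well clear of TDP-43, such as vinculin. Actin, at 42 kDa, is too close. If you want a percentage knockdown, keep the control band below saturation, and add half and quarter loads of the control lysate as a quick check on the estimate.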